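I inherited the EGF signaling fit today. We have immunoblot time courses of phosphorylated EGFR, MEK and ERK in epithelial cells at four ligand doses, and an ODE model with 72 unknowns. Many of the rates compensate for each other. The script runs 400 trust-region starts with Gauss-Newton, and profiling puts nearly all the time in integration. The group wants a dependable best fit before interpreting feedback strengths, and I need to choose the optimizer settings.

The curvature is only approximate, and the data barely constrain many directions. That matters more than the cheap algebra. I could afford to solve every subproblem exactly, but I would probably be following Gauss-Newton's errors more faithfully, and should expect fewer successful starts per gradient evaluation. Swapping in SR1 to exploit negative curvature is unlikely to rescue that.

I'll use a plane instead. With v holding distances to the bounds that −g points toward, I set D = diag(√v), ĝ = Dg and H = DBD + diag(|g|), where g is the gradient and B the Gauss-Newton matrix. I orthonormalize ĝ and −H⁺ĝ into Q, minimize ĝᵀQq + ½qᵀQᵀHQq inside the radius, and step by DQq. If that crosses a bound, I take whichever truncated, reflected or constrained gradient step predicts the most improvement.

Not every lab sees this advantage, so I'll first give both solvers the same starts. Success means finishing within two negative log-likelihood units of the overall best. I'll examine successes alone and divided by gradient evaluations, and let a clear win for exact steps overrule me.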